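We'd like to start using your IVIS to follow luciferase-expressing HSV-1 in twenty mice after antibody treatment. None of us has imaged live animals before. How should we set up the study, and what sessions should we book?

Book a training session and a small pilot first, and confirm that your animal and biosafety approvals cover repeated anesthesia and bringing HSV-1 into the imaging room.

1. Use four mice for the pilot, three infected and one uninfected for background. Image every few minutes for 30 minutes after luciferin to find the signal plateau, and check that your reporter strain causes the expected disease.
2. Randomize the other sixteen to antibody or isotype control, eight each, with one dosing time. Earlier dosing usually protects better, though this varies, so test other times separately.
3. Inject D-luciferin at 150 mg/kg intraperitoneally and image under isoflurane on the warm stage at a fixed delay, usually 10 to 15 minutes. Use albino mice or shave dark fur. Unexpectedly absent signal often means a missed injection.
4. Keep positioning consistent and cover the inoculation site, spine and head. Use auto exposure, avoid saturation, and compare log total flux in fixed regions.
5. Weigh and score daily, blinded, with agreed humane endpoints and twice daily checks during peak disease.

For the main study, book about two hours, including disinfection, just before dosing and on days 1, 3, 5, 7, 10 and 14 after infection.

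Add short weekly sessions for survivors through about week five, even if their scans are clear, and continue health checks for two to three months. A single antibody dose sometimes only delays nervous system infection, and rising brain signal can precede illness. This varies between models and may not apply to HSV-1, so use those sessions to check.

At the end, collect brain and the relevant ganglia for qPCR, since imaging misses latent virus and low levels of replication.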